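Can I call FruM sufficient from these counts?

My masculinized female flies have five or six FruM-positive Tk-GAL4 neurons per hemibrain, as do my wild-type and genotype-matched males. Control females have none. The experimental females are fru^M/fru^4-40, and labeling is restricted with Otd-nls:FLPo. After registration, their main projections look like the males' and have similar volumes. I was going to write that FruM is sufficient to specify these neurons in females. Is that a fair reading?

Yes, it is. Such counts mislead when fru^M sits opposite a wild-type allele, which leaves the cluster incompletely specified, and they are harder to interpret when the hypomorphic fru^FLP supplies the recombinase. Your females carry fru^M over the deficiency, and your recombinase lies outside the locus, so neither concern applies.

Go ahead with the usual ANOVA and Tukey comparisons, and report the differences with confidence intervals and full genotypes. State that FruM is sufficient for the male cell number and gross morphology of this cluster.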